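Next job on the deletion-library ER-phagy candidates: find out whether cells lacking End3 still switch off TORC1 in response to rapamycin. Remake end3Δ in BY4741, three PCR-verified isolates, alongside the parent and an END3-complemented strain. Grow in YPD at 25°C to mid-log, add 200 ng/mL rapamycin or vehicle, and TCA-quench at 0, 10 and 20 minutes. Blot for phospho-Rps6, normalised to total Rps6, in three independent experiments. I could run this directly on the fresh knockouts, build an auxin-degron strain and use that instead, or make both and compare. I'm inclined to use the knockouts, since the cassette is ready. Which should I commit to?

A degron would offer acute loss of End3, before cells have time to adapt or collect suppressors. That is attractive for an endocytosis mutant, but I have to add auxin to get it, and indole-3-acetic acid can itself inhibit TORC1 in budding yeast at concentrations used for depletion. Phospho-Rps6 could therefore be falling before the rapamycin goes in, shrinking the very response being measured. Auxin-only controls would expose that without restoring the lost range. A low-dose system could avoid much of it, but would take more construction, and both the tag and any residual End3 would complicate the interpretation.

What does the knockout bring besides the absence of End3? It grows poorly when warm, which 25°C accommodates. Suppressors are a risk, but three fresh isolates are unlikely to acquire the same one, and complementation tests whether any defect really belongs to END3. Chronic adaptation remains possible, yet the candidate came from a deletion library, so the chronically deleted cell is the one whose behaviour needs explaining.

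I also wonder whether defective endocytosis would keep rapamycin out. The drug is lipophilic and should not need that route, and 200 ng/mL is a strong dose. Altered turnover of amino acid permeases could shift basal TORC1 activity in an auxotroph such as BY4741, but YPD eases that, and the zero-minute samples show each strain's starting point. Any solvent effect appears in the vehicle series.

Harvesting can itself change TORC1 signalling if live cells are spun and washed, which the TCA quench prevents. Rapamycin also represses ribosome production, but twenty minutes should barely affect the existing Rps6 pool, and normalising to total protein of that species covers it. The same interval should reveal clear dephosphorylation in the parent, giving a direct comparison for the mutant.

Making both strains would thus add weeks and a comparison in which disagreement might simply reflect auxin. I would commit to the fresh knockouts and run the experiment as designed.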